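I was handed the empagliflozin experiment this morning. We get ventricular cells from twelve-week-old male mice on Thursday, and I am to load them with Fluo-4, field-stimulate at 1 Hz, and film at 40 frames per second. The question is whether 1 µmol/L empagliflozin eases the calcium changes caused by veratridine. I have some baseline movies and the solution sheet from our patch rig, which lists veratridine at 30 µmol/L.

What catches my eye is that these cells will be beating with no pipette attached. Nothing will hold their voltage or dialyze away sodium, so a few lingering channels can build up sodium beat after beat and load calcium through the exchanger. The patch recipe would probably leave me with hypercontracted cells beyond any rescue.

I'll make up 20 nmol/L instead, and I expect extra transients within minutes. That figure has no full dose-response curve behind it, so my first cells go to checking it. If they progressively shorten, I'll dilute further. If they stay regular, I'll edge upward. I need persistent events in a cell that lasts the entire run.

After baseline, I'll give veratridine, add empagliflozin, and then withdraw only the empagliflozin, allowing three minutes each. I must log the stimuli and film each final 50 seconds without gaps, since averaging beats could bury the peaks I'm counting. I'll compare counts within cells and be prepared for partial relief. A rebound on withdrawal would argue against rundown, and 10 µmol/L ranolazine will be my positive control.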